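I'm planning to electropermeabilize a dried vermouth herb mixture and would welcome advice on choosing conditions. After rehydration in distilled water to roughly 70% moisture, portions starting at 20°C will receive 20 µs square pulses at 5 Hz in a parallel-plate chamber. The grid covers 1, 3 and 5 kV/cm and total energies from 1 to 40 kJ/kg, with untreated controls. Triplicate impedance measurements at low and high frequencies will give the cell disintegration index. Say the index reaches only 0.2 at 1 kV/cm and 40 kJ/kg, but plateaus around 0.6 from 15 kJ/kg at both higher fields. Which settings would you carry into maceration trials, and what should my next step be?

I would carry forward 3 kV/cm at 15 kJ/kg, keeping the 20 µs pulses at 5 Hz. Next, macerate treated and untreated herbs, identically rehydrated, in your intended wine or spirit base. Run triplicates and sample over time for phenolics, key aroma compounds and taste, to see whether treatment gives faster extraction, a higher final yield or both.

Those settings are the mildest that reach your plateau. Going to 5 kV/cm or adding energy buys no further disintegration, while 1 kV/cm is evidently too weak to open most of the cells that survived drying.

Could heating account for the rise in the index? With a heat capacity of roughly 3.4 kJ/kg per degree, 15 kJ/kg takes the herbs to about 24°C, and even 40 kJ/kg reaches only about 32°C with no heat loss. Rapid thermal damage to membranes needs around 50°C or more. Also, your 1 kV/cm treatment at 40 kJ/kg deposits more heat than the chosen setting yet does much less, so you can read the plateau as electrical permeabilization.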